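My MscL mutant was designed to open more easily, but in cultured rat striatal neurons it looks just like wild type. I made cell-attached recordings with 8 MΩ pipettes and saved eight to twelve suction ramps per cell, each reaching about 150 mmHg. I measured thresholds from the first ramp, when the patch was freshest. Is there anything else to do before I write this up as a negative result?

Analyze the later ramps before deciding. A fresh patch often gives partial responses, brief clusters of small events whose thresholds barely distinguish variants. Repeated suction can bring out full responses, with larger, smoother currents and sharp closure, probably as cytoskeletal resistance weakens. Your mutation's effect may appear only there.

Have a colleague mask construct names and pressure traces, then label every sweep by waveform. Drop sweeps whose current stays off baseline. Restore the pressures and read each threshold at current onset or a clear slope change. Calculate separate partial and full means for each neuron, and test the full means between constructs. Mixing the classes would shrink any difference.

Report the partial values too, along with how many cycles conversion took and what fraction of patches never converted. Leave their full thresholds blank.

Support for this approach is still slim, so check that full thresholds stabilize across cycles and agree with excised patches. Reporter-only neurons should show nothing comparable after equal stimulation. If the constructs still match, your negative result is much stronger.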